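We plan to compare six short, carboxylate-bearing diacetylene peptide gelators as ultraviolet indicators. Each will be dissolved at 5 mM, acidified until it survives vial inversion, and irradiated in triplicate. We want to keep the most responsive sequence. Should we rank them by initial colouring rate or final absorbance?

Reply: Either ranking assumes that your strongest preparation is also your best, but yields often fall beyond a moderate setting. Gourd seeds soaked in gene-silencing bacteria give fewer silenced plants when the suspension is dense, possibly through stress. Your acid may likewise overshoot, by different amounts for each sequence, so you could discard the best one.

Suppressing charge can hinder diacetylene polymerization, apparently because it needs a specific packing. One glutamate-bearing amphiphile performs best as an ungelled liquid at pH 7. Your peptides may differ, so start each there without added salt, and test pH 5 and 9 as well. Record spectra from 30 seconds to an hour, integrate from 400 to 700 nm, and rank each at its own best pH, using the exposure your indicator must detect.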